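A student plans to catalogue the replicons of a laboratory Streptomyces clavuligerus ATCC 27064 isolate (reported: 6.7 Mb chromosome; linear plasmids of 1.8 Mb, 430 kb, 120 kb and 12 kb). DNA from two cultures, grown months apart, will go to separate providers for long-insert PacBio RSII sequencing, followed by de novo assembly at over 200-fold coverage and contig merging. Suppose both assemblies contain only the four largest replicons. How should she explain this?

The tempting explanation is that this laboratory isolate has lost its 12 kb plasmid, since two cultures, two providers and deep coverage all agree. If that turned out to be wrong, where would I look? I would look for a step that both providers share and that treats small molecules differently, because agreement between them cannot reveal a common bias.

Long-insert library preparation is such a step. It commonly aims for inserts of around 20 kb and removes fragments below a cutoff somewhere around 7 to 15 kb or higher. A 12 kb plasmid sits at that boundary when intact, and probably below it once broken. Streptomyces linear plasmids also carry covalently bound terminal proteins, whose remnants can block adapter ligation. Large replicons still supply plenty of internal fragments, but this plasmid would need two breaks to give a piece with two usable ends, leaving it shorter still.

Would enough survive anyway? A high copy number could well leave some reads, but assembly adds a second filter. At this depth, only the longest reads are usually chosen as seeds, and that threshold can exceed the plasmid's whole length. Small contigs may also be discarded during merging. The 200-fold average therefore offers little protection. Real plasmid loss does occur in laboratory lineages, but I could easily get these same assemblies from cells that carry it.

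I would have her report that four replicons were assembled and that the 12 kb plasmid was not recovered, most likely because of size bias, with its presence unresolved. She should map all raw reads to its known sequence, then run plasmid-specific PCR on the original, unselected DNA, with a known carrier and a chromosomal target as controls. Short-read sequencing of proteinase-treated total DNA would also serve. She should claim loss only if such a test is negative.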